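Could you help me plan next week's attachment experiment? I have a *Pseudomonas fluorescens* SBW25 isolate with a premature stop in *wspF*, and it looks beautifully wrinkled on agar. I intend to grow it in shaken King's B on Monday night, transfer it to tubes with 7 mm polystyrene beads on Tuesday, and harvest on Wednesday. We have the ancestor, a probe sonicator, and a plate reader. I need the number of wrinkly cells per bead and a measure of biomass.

Calling every colony wrinkly could overstate your answer about 1.25- to 1.7-fold, because roughly 20–40% may be smooth by harvest. The likely reason is that suppressors relieve costly matrix production and spread overnight. Attachment does not reliably remove them, so the essential job is to score both types in the inoculum and on the beads.

1. Found at least three cultures from separate wrinkly colonies, with no extra liquid passages. Grow the ancestor alongside them.
2. On Tuesday, break up aggregates, since pipetting only suspended cells could favor smooth ones. Try sonicating for 10 seconds at 30% amplitude, then adjust after checking clumps and viability.
3. Plate dilutions of every inoculum.
4. Dilute 1:100 into tubes holding two beads, and shake at 28°C for 24 hours.
5. Vortex one bead in a known volume and plate dilutions. Tally smooth and wrinkly colonies on both days' plates against ancestral colonies of equal age.
6. Stain the second bead in 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and read at 590 nm. This reflects the whole mixture and need not track the counts.
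7. For each type, calculate colony-forming units (CFU) per bead as colonies × dilution factor × recovery volume / plated volume. Give total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for each replicate.
8. Compare the inoculum and bead fractions to locate the increase. Check dispersal, because a wrinkly clump forms only one colony and exaggerates the smooth share.
9. Restreak smooth colonies to test heritability. If their origin matters, sequence *wspF*. Suppressors keep your stop mutation, while true revertants and ancestral contaminants lack it.

The expected range has narrow support and its genetic cause is unconfirmed, so rely on your own fractions. Even the corrected count cannot tell you how a pure culture would perform, since the types may compete or attach together.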